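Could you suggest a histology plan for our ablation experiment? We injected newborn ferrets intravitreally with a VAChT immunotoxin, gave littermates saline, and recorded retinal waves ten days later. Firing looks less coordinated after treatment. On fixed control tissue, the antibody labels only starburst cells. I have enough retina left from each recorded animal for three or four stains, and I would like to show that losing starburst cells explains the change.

Your recordings come from whatever circuit survived the injection. Survival depends on which developing cells took up the conjugate and how sensitive they were, and fixed-tissue staining measures neither. Horizontal cells can be hit as hard as starburst cells even when photoreceptors appear normal and most ganglion cells persist. The customary inner retinal counts would miss that entirely.

Prepare vertical sections from your day-ten tissue, taking equivalent eccentricities in both groups. This puts all the layers in view and stretches a small sample across several slides.

Use ChAT on the first slide to measure the intended lesion. Give the second to calretinin, which is the choice most likely to change your interpretation. In ferrets it reveals A- and B-type horizontal cells as well as some ganglion cells. Use Brn3a on the third for ganglion cells, and include DAPI so you can measure retinal thickness.

Identify cells by location and form, and keep a separate count for every class so that abundant cells cannot mask rare ones. You will find horizontal cells where the inner nuclear layer meets the outer plexiform layer.

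Average cells per millimeter within each animal, and treat animals as your replicates. Fractional loss is 1 − (treated density / control density). Plot every class next to the starburst value with confidence intervals. Small groups can fail to detect a loss of a fifth or more, so a nonsignificant test does not establish survival.

Reserve the fourth slide to confirm any surprise, since weaker marker expression can pass for cell death. Calbindin will recheck A-type horizontal cells and show some amacrine cells too.

Should another class be substantially depleted, or horizontal cells prove uncountable, write that the treatment altered waves and that the starburst contribution remains open pending an independent, more selective intervention. Little is known about how widely this damage occurs or whether it affects waves, so let your own sections establish its extent.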